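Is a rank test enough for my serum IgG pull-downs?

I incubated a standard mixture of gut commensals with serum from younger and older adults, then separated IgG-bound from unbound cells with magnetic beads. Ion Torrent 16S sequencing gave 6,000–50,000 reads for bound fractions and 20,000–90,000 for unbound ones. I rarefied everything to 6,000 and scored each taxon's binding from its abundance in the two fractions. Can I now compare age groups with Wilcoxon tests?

**Best answer:** Go back to your unrarefied totals first and calculate rel_depth = log2(bound reads / unbound reads) for every serum. Unequal starting depths can shift binding scores even after rarefying, creating or hiding an age difference. How much this affects IgG pull-downs is uncertain, so test rel_depth by PERMANOVA on Euclidean distances between score profiles. Then replace Wilcoxon with score ~ age group + rel_depth + batch, controlling false discoveries and reporting results with and without rel_depth. If the groups hardly share any rel_depth values, resequence or call the comparison confounded.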